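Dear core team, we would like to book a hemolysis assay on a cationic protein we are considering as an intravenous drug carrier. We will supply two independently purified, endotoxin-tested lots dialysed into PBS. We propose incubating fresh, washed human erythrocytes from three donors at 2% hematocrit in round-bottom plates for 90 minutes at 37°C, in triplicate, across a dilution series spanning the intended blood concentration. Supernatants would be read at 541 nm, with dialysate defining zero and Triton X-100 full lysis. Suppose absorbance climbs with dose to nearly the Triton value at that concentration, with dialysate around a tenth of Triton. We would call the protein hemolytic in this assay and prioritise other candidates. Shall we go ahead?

Your proposed result is a large signal, so I am asking what besides released hemoglobin could bring a supernatant close to the Triton value. A cationic protein can agglutinate erythrocytes or form aggregates that scatter light. Agglutinated cells, however, generally sediment readily, and an ordinary protein without a chromophore absorbs very little at 541 nm. Complete lysis at 2% hematocrit gives a strong red signal, so haze or stray cells would have to be extensive and dose-dependent across three donors to imitate it. That seems unlikely. Binding or precipitation of hemoglobin by the protein would tend to hide lysis instead.

Next I wonder whether something accompanying the protein could damage the cells. Dialysis into PBS and the dialysate control cover osmolarity, pH and freely diffusing residues. A tightly bound contaminant could escape that control and recur in both lots if they share a purification method. Nothing you describe points to one, though, and it would still be a liability of the material as you currently make it.

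The dialysate reading, at a tenth of Triton, is a little high and could reflect plate absorbance plus some handling damage. It would bother me if you were interpreting a few percent lysis. Here it leaves about nine tenths of the range available, and mild background fragility is a poor explanation for a dose-dependent climb to almost complete release.

Washed cells also lack plasma proteins, which might bind the carrier and protect membranes, and there are far fewer cells per unit of protein than in whole blood. The assay may therefore overstate what would happen in circulation. But you are limiting the conclusion to this assay and using it to rank candidates, which it can reasonably support.

I would go ahead as planned. If you see that result, I am quite confident the risk of an artefact is low, and calling the protein hemolytic in this assay and prioritising other candidates would be justified.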